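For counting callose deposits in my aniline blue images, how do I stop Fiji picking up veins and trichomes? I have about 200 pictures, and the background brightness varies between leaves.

I'd flatten the background, then filter objects by size and shape. Callose deposits are small and roughly round, so this removes most veins and trichomes.

Set the scale and work on the original files, using the same single channel throughout. Apply a Gaussian blur with a sigma of 1 pixel, then Subtract Background with a rolling ball a few times the radius of your largest deposit, often 15 to 30 pixels. That should even out the leaves enough for one fixed threshold, chosen on a mix of mock and treated images. Avoid automatic thresholding of each picture, because it turns noise into spots when there is little callose.

In Analyze Particles, start with a circularity of 0.5 to 1.0. Measure about 30 real deposits and set the area limits from half the smallest to twice the largest. Leave Watershed off, since it chops veins into convincing little spots.

If fragments still get through, mask those structures first. Duplicate the original, blur it until the deposits disappear, and threshold the large bright features that remain. Turn that into a selection, enlarge it by a few pixels to catch trichome bases, and clear it from the image you're counting. Report deposits per square millimetre of unmasked tissue, so veiny fields aren't undercounted.

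Where the artefacts really resemble deposits, switch to Trainable Weka Segmentation or ilastik. Label callose, vein, trichome and background on about ten images spanning your brightness range, then count the callose class. If only a few pictures are troublesome, drawing exclusions by hand, blind to treatment, is quicker.

Before running all 200, compare against hand counts on 10 to 15 images you didn't use for tuning, including dim, bright and mock leaves. Then capture the steps with the Macro Recorder and run them in batch, saving an outline overlay for each picture so you can flip through and spot failures.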